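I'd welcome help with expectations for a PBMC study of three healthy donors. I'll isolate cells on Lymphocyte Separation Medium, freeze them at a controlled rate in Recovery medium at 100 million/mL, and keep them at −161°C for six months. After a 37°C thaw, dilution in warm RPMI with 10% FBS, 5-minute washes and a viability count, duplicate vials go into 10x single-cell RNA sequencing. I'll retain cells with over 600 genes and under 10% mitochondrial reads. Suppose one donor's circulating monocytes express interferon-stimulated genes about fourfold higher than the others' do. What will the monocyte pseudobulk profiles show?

Freezing and thawing can alter expression, so it is worth asking whether they could erase or imitate a fourfold difference. At −161°C, cells are below the glass transition and RNA degradation is effectively halted, making six months unimportant. Handling and thawing can induce immediate-early and heat-shock genes such as FOS, JUN and HSPA1A, but that response is largely distinct from the interferon programme and should be shared across donors. Prompt processing leaves little time for existing interferon-stimulated transcripts to decay or for a comparable response to arise in the other samples.

Selective cell loss is the other possibility. Your freezing density is high, and some monocytes may die or clump, but removing the signal would require preferential loss of most of the high-expressing cells. Monocytes generally survive controlled-rate freezing well enough, and ordinary losses would reduce cell numbers much more than they shift average expression. Your viability counts and duplicate vials should expose a poor thaw, and intact monocytes usually clear your gene and mitochondrial thresholds comfortably.

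I would expect that donor's monocyte pseudobulk to show a clear, coordinated elevation of genes such as ISG15, IFI6, IFI44L, MX1 and IFIT1, at roughly fourfold, with some variation between genes and perhaps slight compression. Duplicate vials should agree closely, with any modest thaw signature appearing in all three donors. Keep the washed cells cold, load them promptly and proceed as planned. The difference can be read as reflecting that donor's monocytes at the time of the blood draw.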